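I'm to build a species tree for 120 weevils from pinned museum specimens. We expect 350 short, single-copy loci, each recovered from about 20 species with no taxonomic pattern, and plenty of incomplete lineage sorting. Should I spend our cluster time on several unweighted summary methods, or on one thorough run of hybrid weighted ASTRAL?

Twenty out of 120 means that each input lacks five sixths of what I'm assembling. A method that wins on fuller data needn't keep its lead on fragments, so I have to ask where its reputation was earned.

Hybrid weighted ASTRAL beats ASTRAL-III with 20–60% of species randomly missing, but can fall behind at 80%, for unknown reasons. I'm at 83%. The evidence is a narrow simulation, so for museum weevils this is only a suspicion, but a lone run could give me extra wrong branches with nothing to expose them.

Clade-restricted loci would have pointed me to support-weighted ASTRID. With gaps this scattered and extensive, I'll take the unweighted route: Asteroid, unweighted ASTER and ASTRAL-III, on the original gene trees. Asteroid is usually the best of those, and ASTRAL-III can become unreliable if absences pass 90%. I'll flag every clade on which they conflict.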